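A preparation step distorts a mixture when some ingredients attach to the part that is thrown out. Chemists profiling serum, for example, precipitate its proteins with acetonitrile and keep the liquid. Unless they acidify first, many signals are weaker, probably because protein-bound metabolites leave with the pellet. The extract then underrepresents whatever binds.

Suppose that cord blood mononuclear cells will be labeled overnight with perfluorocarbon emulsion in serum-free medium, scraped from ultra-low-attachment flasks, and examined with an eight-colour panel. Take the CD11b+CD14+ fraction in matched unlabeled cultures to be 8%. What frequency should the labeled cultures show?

Again only one portion is kept, so anything held elsewhere will read low.

| Role | Serum | Cord blood |
|---|---|---|
| Kept | Liquid | Cell suspension |
| Discarded | Pellet | Flask |
| Suspected loss | Bound metabolites | Adherent monocytes |

Suspect a value below 8%, easily mistaken for monocyte death. The match has limits: labeling may also hide CD14, and there is no validated release step equivalent to the acid.

In human peripheral blood cultures, labeling can lower this fraction 8- to 17-fold, even with scraping, low-attachment plastic and normal viability. That estimate is thinly supported, and cord blood needs its own paired pilot. Size it for 5–12% of baseline, here about 0.4–1%, allowing 250,000 live events for 1,000 monocytes. Check absolute monocyte recovery separately, inspect the flasks, and use CD64 with HLA-DR to look for cells with dim CD14.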